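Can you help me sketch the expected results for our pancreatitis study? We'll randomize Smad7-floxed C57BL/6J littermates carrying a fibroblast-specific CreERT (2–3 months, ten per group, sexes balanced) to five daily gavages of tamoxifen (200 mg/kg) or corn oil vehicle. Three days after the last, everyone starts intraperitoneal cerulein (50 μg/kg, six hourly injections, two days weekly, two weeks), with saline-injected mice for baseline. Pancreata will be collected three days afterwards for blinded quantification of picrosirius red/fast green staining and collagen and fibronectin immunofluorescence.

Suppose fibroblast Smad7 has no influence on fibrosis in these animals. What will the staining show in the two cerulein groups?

The two cerulein groups differ in tamoxifen exposure as well as Smad7 deletion. Equal staining would follow only if the drug had stopped acting before the injury began.

That is doubtful on this schedule. The cumulative dose is 1 g/kg, and tamoxifen is lipophilic, with active metabolites that persist for days or longer after heavy dosing. Three days leaves substantial estrogen receptor modulation during the first cerulein injections, when macrophages are recruited and stellate cells activated. Both respond to estrogen signalling, and tamoxifen can alter TGF-β activity and collagen production. Matrix laid down then will contribute to the staining about two weeks later, so the effect could plausibly rival that of a modifier gene.

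The controls do not cancel this. Corn oil matches only the gavage and vehicle, while saline mice have almost no fibrogenesis for tamoxifen to modify. Balancing sexes does not remove it either, because tamoxifen acts against different hormonal backgrounds in males and females, and pooling can obscure unequal or opposing shifts.

Both cerulein groups should therefore show fibrosis above baseline, but their picrosirius red, collagen and fibronectin signals are likely to differ even though Smad7 is irrelevant, probably in a sex-dependent way. The direction and size need measuring, and the difference could easily be mistaken for a knockout phenotype. The remedy is to give identical tamoxifen to Cre-positive and Cre-negative floxed littermates, extend the washout to roughly three or four weeks, and examine the sexes separately. A Cre-negative corn oil group would reveal any remaining drug effect.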